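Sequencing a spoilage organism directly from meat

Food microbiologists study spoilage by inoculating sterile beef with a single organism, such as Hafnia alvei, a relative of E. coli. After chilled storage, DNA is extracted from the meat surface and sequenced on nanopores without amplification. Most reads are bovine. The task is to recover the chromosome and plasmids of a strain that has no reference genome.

Subtracting bovine alignments is insufficient, because leftover cattle repeats can produce spurious plasmids and tangled contigs. Require also that reads bear Dam adenine methylation, which mammals lack and which is detectable without a bacterial reference. Basecall with a 6-methyladenine model, then assemble the non-bovine reads having at least three confidently called Dam sites, half or more methylated. This rule is untested in meat, so check that a distinct methylated population exists, that bovine reads almost never qualify, and that the assembly improves on the unfiltered one. Search excluded reads for small plasmids.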